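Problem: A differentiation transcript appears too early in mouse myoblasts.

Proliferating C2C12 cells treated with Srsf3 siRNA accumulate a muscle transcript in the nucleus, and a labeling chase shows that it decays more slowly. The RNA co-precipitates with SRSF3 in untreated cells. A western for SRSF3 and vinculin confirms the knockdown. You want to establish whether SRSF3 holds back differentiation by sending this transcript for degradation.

The usual approach is to treat binding plus stabilization as proof of targeting, but that assumes the decay machinery survived the knockdown. In HeLa cells, SRSF3 depletion also reduces RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Their loss can stabilize an RNA whether SRSF3 binds it or not. The evidence comes from HeLa westerns, and the size and mechanism are unsettled, so check your myoblasts. The first step matters most.

1. Blot every knockdown and control for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and vinculin. Use the same panel if you deplete NEXT subunits, since that can lower other subunits or SRSF3.

2. Read the bands against serially diluted control lysate, because a weak antibody can make a partial loss look total.

3. Examine mRNA abundance and splicing for any protein that drops. Normal mRNA does not overrule the blot.

4. Repeat with independent siRNAs, and compare SRSF1 and SRSF7 knockdowns. These controls test specificity but leave indirect action open.

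5. Measure a mouse promoter upstream transcript known to depend on NEXT beside your target in nuclear RNA. Include RRP40 knockdown as a positive control. If both RNAs rise without SRSF3, suspect broadly impaired decay.

6. Re-express missing partners and blot the whole complex again. MTR4 alone may not restore the other two, so a failed rescue excludes only MTR4 loss as the sole cause.

7. Consider mutating the target's SRSF3 sites and measuring decay in undepleted myoblasts. Track nuclear and cytoplasmic RNA, since export may also change.

If partners and the control substrate are unchanged, collateral loss is unlikely. If partners fall or go unmeasured, report that SRSF3 promotes turnover by a direct route, an indirect one, or both. A nonadditive double knockdown with the exosome cannot separate these possibilities.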